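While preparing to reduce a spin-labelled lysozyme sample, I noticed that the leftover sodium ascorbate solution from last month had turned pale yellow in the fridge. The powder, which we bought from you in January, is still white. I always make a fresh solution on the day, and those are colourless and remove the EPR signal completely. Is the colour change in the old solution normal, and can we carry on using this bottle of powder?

Yes, the colour change is normal, and you can carry on using the powder. Dissolved ascorbate is oxidised by air, even in the fridge, and its breakdown products turn the solution yellow. The dry solid is far more stable. White powder, colourless fresh solutions and complete loss of the EPR signal all show that yours is working as it should.

Discard the old solution and keep making it fresh on the day. Store the bottle tightly closed, dry and away from light, and it should be fine until the expiry or retest date on the label.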